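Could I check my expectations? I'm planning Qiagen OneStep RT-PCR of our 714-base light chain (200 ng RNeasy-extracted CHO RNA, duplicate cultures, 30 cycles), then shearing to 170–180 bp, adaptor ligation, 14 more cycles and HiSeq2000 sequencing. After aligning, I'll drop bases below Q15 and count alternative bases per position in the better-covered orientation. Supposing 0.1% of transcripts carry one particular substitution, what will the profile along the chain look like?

Your signal is one read in a thousand, so how much error comes with it? Q15 admits bases with up to about 3% error. Most will be much better, but even Q30 means 0.1%, spread unevenly over three alternatives. Then reverse transcription adds roughly 0.01% per base, and Taq-based amplification plus library PCR could accumulate roughly 0.05–0.2%, mostly transitions. Those changes are physically in the DNA, so they get good quality scores and pass your filter.

Would depth help? It measures each position's error rate more precisely without lowering it. Using one orientation retains strand-specific artefacts, and duplicate cultures will share sequence-dependent errors. To separate your variant reliably, you'd want unique molecular identifiers added at reverse transcription, a proofreading polymerase, and a reference RNA control to estimate the remaining background.

As planned, expect a ragged baseline of alternative bases along all 714 positions, roughly hundredths to tenths of a percent, with occasional higher spikes. Your substitution will add 0.1 percentage points at one position and is unlikely to stand out from the false peaks.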